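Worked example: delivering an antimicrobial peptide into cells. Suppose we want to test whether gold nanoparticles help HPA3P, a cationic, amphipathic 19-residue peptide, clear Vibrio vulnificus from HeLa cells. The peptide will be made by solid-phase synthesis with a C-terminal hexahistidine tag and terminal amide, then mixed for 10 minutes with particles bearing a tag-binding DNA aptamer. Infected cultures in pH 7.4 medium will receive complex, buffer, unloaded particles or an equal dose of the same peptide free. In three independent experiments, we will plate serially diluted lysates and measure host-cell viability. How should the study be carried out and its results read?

Begin with what is being compared. Six histidines are a sizeable addition to a 19-residue peptide, so it is reasonable to wonder whether they change its potency. Histidine side chains have a pKa near 6, however, so at pH 7.4 only a few percent are protonated, adding roughly a quarter of a charge to an already cationic peptide. The tag could still affect folding or gain charge in acidic endosomes, but the free and particle-bound peptides are the same tagged molecule at the same dose. The tag could confound the comparison only if one arm lacked it, so it does not undermine this test of the particles.

Infect matched HeLa monolayers, remove extracellular bacteria with gentamicin and washing, and apply the four treatments for the same time. Match the particle concentration between the complex and unloaded arms. Wash thoroughly, lyse, and promptly dilute and plate. Measure host-cell viability in parallel wells, since dead or detached cells take their bacteria with them and lower the count. Average replicate wells within each experiment, then compare log colony counts using the three experiments as the independent replicates.

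Buffer gives the untreated bacterial burden, unloaded particles show any effect of the carrier, and free peptide shows what the peptide achieves unaided. The decisive comparison is complex against free peptide. Similar counts would mean no detectable benefit at that dose and time, while lower counts with poorer viability could reflect toxicity.

If the complex consistently gives fewer colonies than free peptide, unloaded particles resemble buffer, and host viability is maintained or improved, the conclusion is that the nanoparticles help tagged HPA3P clear V. vulnificus from HeLa cells.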